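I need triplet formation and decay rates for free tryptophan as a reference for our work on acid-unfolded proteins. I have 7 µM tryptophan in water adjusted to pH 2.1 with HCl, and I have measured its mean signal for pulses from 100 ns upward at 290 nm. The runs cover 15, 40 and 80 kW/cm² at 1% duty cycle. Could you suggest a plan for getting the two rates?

Your first priority is to repeat those runs in 40 mM HEPES, titrated to pH 2.1. Without buffer, the triplet relaxation lies beneath an upward drift spanning roughly 0.5–10 µs, so even a tidy fit can badly understate it. The drift seems to reflect a light-induced protonation shift that relaxes at nearly the triplet's own rate. Although HEPES is normally used near neutrality, this amount should make the exchange some forty times faster and its effect negligible.

1. At 80 kW/cm², test 0, 10, 20, 30 and 40 mM HEPES. Make sure the drift goes away and the last additions leave the shape unaltered.
2. Acquire all three irradiances at 40 mM, both aerated and deoxygenated.
3. Analyze them jointly, including radical and slower dark-state terms. Triplet amplitude times relaxation rate gives the build-up rate b, and the relaxation rate minus b gives the decay rate.
4. Below saturation, calculate intersystem crossing as kisc = b/(σΦ·τ), with excitation rate σΦ and the fluorescence lifetime τ at pH 2.1. Borrowing the neutral lifetime would bias kisc downward.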